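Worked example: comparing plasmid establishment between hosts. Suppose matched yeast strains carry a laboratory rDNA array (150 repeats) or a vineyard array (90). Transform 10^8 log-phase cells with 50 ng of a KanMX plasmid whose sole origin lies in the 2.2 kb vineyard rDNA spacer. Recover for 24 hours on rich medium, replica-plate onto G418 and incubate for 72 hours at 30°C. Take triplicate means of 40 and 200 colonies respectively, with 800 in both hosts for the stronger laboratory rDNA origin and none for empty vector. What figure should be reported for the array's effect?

Let's ask what makes a colony. A cell must take up the plasmid and maintain KanMX well enough to grow on G418. Could one host simply transform better or tolerate selection better? It would need a fivefold advantage, yet the stronger origin gives 800 colonies in both, so we can set that aside.

Could we get colonies with no origin activity at all? The spacer could recombine into chromosomal rDNA, and the empty vector lacks that homology. However, uncut plasmid integrates inefficiently, and from 50 ng we would expect roughly a few such colonies at most. That is far short of the 160-colony gap, and the longer array offers more targets yet gives fewer colonies. The empty vector also excludes appreciable spontaneous resistance. If the array had no effect, we would expect similar counts for the weak origin in both hosts.

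We should report fivefold higher establishment of the vineyard-origin plasmid in the vineyard-array host, calculated as (200/800)/(40/800), or 25% versus 5% of the strong-origin control. This is the effect of the array as a whole, since the arrays differ in sequence as well as repeat number.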